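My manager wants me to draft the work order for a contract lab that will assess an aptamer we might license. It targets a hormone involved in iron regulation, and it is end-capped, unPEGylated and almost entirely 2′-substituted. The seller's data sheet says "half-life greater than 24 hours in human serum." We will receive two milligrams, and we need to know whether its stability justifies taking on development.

A serum half-life belongs to a molecule and a particular serum together, and changing the donor can change it by more than an order of magnitude. If I merely ask the contractor to verify 24 hours, their choice of serum could settle our deal.

My order will therefore specify a minimum of three unpooled human sera without heat inactivation, each also tested with capped, unPEGylated pegaptanib oligonucleotide. That shows how a clinically successful molecule fares under the same attack and identifies the most aggressive serum.

I will require matched concentrations and serum fractions at 37 °C, a zero quenched beforehand, and sampling at 5, 15 and 30 minutes, then 1, 2, 4, 8 and 24 hours. They should fit denaturing gel data to exp(−kt) and deliver half-lives (0.693/k) and candidate-to-pegaptanib ratios donor by donor.

I want parity or better in the aggressive serum, useful persistence in the others, and retained binding. That standard has little formal validation, so I will budget for repeats. Even a pass leaves circulation time to be measured in animals.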